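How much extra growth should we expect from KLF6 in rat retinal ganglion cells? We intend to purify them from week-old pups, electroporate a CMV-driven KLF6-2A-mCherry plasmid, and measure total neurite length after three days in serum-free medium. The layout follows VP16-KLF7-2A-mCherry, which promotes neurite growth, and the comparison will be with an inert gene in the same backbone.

Any forecast has to cover two things: what the gene does in your cells, and how much of that survives being joined to a reporter. Your only evidence on the second comes from a cousin of the protein. Joining can leave extra residues, yield some unseparated product or lower expression, and cousins needn't cope equally well.

In postnatal rat cortical neurons, untagged KLF6 adds around 40% to length, and the 2A-mCherry format can wipe out most of that gain, even though VP16-KLF7 works in it. Nobody knows which explanation, if any of those, applies. The evidence is thin and doesn't cover your cells, so I can't give you a number. I suspect you'd underestimate the effect, and perhaps decide wrongly that retinal neurons hardly respond.

To get an interpretable figure, express untagged KLF6 with its stop codon. Add one part separate EGFP plasmid to four parts KLF6 or inert control, with the same total DNA in each. Stain for KLF6 in green cells, since co-expression may differ in your preparation, then trace at least 200 per condition and compare means from three or more litters. If you need the linked version later, run it alongside and divide its gain over control by the untagged gain. Unless that comes out near one, stay with the two plasmids.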